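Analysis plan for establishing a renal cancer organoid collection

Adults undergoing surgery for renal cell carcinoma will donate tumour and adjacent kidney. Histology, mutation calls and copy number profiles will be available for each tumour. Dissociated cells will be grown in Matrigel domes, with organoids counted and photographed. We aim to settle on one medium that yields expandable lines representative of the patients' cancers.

Rationale. Choosing the medium with the most organoids could reward normal epithelium within the specimen. Choosing by genotype is also unreliable, because VHL-deficient tumours generally still need added EGF, and tumours without Wnt or TGF-β mutations usually grow without R-spondin1 or A83-01. Normal kidney benefits from both. Our candidate medium therefore retains EGF and excludes those two from first plating.

1. We will prepare a rich reference from Advanced DMEM/F12, B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, plus R-spondin1, A83-01, noggin and FGF10. These concentrations are conventional starting points. Each test medium will lack one factor.

2. Several tumours and their adjacent kidney will enter every medium in parallel, at about 20,000 cells per 40 µL dome of over 75% Matrigel. All will receive 10 µM Y-27632 during dissociation and for seven days.

3. At two weeks, we will calculate each sample's ratio as its count without the factor divided by its count in rich medium.

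4. A tumour ratio near one will mark a factor as dispensable. If the normal ratio also falls, the omission is selective and takes priority. Factors whose removal clearly lowers the tumour ratio will stay.

5. We will score morphology before accepting any omission, because counts would miss the hollow cysts that can follow SB202190 removal.

6. Accepted omissions will be combined and tested over several passages to expose redundancy.

7. Lines will be compared with their parent tumours by histology, mutations and copy number. In clear cell cases, we will follow 3p loss and any VHL mutation, treating a declining mutant allele fraction as suspected normal overgrowth.

Limitations. Protection against overgrowth is inferred from separate cultures, so the identity checks remain essential. Occasional tumours are EGF-independent, rarer subtypes will be retested, and our conclusions will not extend to childhood tumours.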